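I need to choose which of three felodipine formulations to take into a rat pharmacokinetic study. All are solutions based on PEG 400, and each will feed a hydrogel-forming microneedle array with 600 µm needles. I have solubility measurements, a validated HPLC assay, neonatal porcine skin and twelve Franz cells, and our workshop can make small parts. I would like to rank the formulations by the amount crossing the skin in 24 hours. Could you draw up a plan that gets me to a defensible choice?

Most people would first stand a weighted mesh basket on the array and pour the solution through it. That could wreck your ranking. The hydrogel barely swells in PEG 400 and depends on water from the skin. A loose weight can let the needles escape before they swell, giving zeros that you would blame on the formulation.

Have the workshop make rigid grids that clamp into the cells, then proceed as follows.

1. Use your solubility measurements to choose a receiver co-solvent level that maintains sink conditions, starting in the range of 5–30%.
2. Attach skin, dermatomed to about 350 µm, beneath a 0.5 mm steel spacer ring. This surrounds the array and leaves room for swelling.
3. Support the skin on dental wax and press the array in for 30 seconds with a flat syringe plunger.
4. Cover the ring and array with a steel grid, 28 mm across and 0.5 mm thick, with about 60 mm² open centrally.
5. Seat the donor on the grid and clamp the entire stack to the receiver. This is what keeps the needles in.
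6. Add about 1 mL of solution and seal the donor.
7. Start sampling by 15 minutes, since lag may be negligible, and continue to 24 hours.
8. Run each formulation without needles too, to measure passage through intact skin.
9. On dismantling, confirm that the needles are swollen and embedded, and that methylene blue reveals the full pattern of holes.

An imprint with unswollen needles and no delivery means retention failed. Report and repeat those cells, and rank the formulations on cumulative delivery from arrays that stayed in.

The evidence for this design is limited to small in vitro tests of one hydrogel, so first pilot the spacer against your own backing thickness and swelling.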